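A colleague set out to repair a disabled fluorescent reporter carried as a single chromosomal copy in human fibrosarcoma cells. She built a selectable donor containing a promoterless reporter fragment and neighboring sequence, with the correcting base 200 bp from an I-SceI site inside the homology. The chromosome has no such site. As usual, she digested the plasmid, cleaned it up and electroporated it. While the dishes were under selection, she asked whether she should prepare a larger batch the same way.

Two things should change before she scales up. The first is the digest. Free ends encourage integration, but opening the plasmid before electroporation can leave only about a third as many resistant colonies per viable cell, possibly with none targeted. Linear DNA may be degraded on the way, although that is unproven. She should deliver 10 micrograms of intact donor with about 13 micrograms of a plasmid expressing nuclear-localized I-SceI in 0.8 mL.

The second is the spacing. With the correction only 200 bp from the break, even targeted clones will probably lose it. She should move the site roughly 1 kb away, keeping homology on either side.

Support for these choices comes from a different locus, so she should first compare both forms alongside uncut donor without nuclease, equalizing DNA with empty vector. About 500 unselected cells per condition will give the plating efficiency. She can then compare resistant colonies divided by the product of cells plated and plating efficiency. Candidates need both junctions confirmed, loss of the original locus product, and sequencing of the corrected base.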